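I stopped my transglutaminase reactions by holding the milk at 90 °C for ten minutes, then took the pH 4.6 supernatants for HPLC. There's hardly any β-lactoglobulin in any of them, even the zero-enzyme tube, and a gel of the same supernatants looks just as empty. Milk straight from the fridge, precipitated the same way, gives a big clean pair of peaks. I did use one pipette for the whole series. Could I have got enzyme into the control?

The pipette is very unlikely to be the cause. Your heat stop almost certainly removed the β-lactoglobulin. Ten minutes at 90 °C denatures nearly all of it, and it aggregates with itself and κ-casein through disulphide bonds, then comes down with the curd at pH 4.6. That explains the empty control and gel, and the normal A and B peaks from unheated milk. A trace of enzyme couldn't do this, since native β-lactoglobulin is a poor substrate even at a full dose.

To confirm it, split some enzyme-free milk, heat half as before, and precipitate both with fresh tips. Only the heated half should lose the peaks. If you kept your pellets, a reducing gel should show the missing protein at about 18 kDa.

For the repeat, skip the heating. Chill each sample and acidify straight away, as the enzyme does very little when cold at pH 4.6. For 1 mL of milk, add 1 mL of water and 100 µL of 10% acetic acid, wait ten minutes, then add 100 µL of 1 M sodium acetate. Check the pH, spin at about 10,000 g for ten minutes, filter, and inject promptly or freeze. If you need a firmer stop, about 10 mM N-ethylmaleimide blocks the enzyme's active cysteine. It can also modify β-lactoglobulin and shift its peaks, so treat controls and standards alike. Include a tube stopped immediately after adding enzyme, which should match the zero-enzyme control.

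Any heated milk you have left is still useful. Dissolve it without acid precipitation in 6 M guanidine hydrochloride with about 20 mM DTT, buffered near pH 7, for an hour, and run a whole-milk profile. Reduction releases the heat-aggregated protein while leaving the enzyme's cross-links intact.

The enzyme prefers casein, so the fall in β- and κ-casein will be a much better sign that it worked. Some β-lactoglobulin can still react, especially if the milk was strongly heated before incubation. Cross-linked products may elute under its peaks and hide that loss, particularly in whole-milk profiles, so compare monomer bands on a gel before calling it unchanged.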